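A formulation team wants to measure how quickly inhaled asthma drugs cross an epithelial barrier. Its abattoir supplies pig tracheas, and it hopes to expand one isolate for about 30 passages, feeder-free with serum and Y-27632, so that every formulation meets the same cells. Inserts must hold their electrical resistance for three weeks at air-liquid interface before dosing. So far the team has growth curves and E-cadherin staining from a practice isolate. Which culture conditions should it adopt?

Start from the measurement. Resistance equals (sample ohms − blank ohms) × membrane area, and it stays high only while cells remain attached and sealed together.

That sheet is the product of two phases. Expansion multiplies basal cells, whose niche may be low in oxygen. Differentiation produces surface cells, which face air and whose ciliation hypoxia can suppress. The familiar argument for ambient oxygen therefore covers only the second phase, and each phase needs its own setting.

The next premise is empirical, and its mechanism is unknown. Pig cells from below the trachea, expanded for about 30 passages at 21% O₂, reach confluence but almost always detach within two weeks of air exposure. Those expanded at 2% can hold above 1,000 Ω·cm². Lowering oxygen during differentiation does not undo the defect, so prevention belongs in expansion. Growth and routine markers look alike either way, so only differentiation can judge the conditions.

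The procedure follows.

1. From isolation, use 2% O₂, 5% CO₂ and balance nitrogen, humidified at 37 °C.
2. Grow on collagen I in 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632, freezing stocks along the way.
3. Plate inserts at 200,000 cells/cm². At confluence, two to four days later, supply differentiation medium only from beneath.
4. Differentiate at ambient oxygen and retain Y-27632, since late-passage layers tend to open gaps without it.
5. At the working passage, monitor each donor's inserts for at least three weeks, with and without inhibitor. Detachment and baseline resistance by day 14 signal failure.
6. Stain for cilia and for mucins, expecting less than in young cultures.

The premise rests on limited work from one laboratory, and 2% is no proven optimum. Its extension to trachea is plausible but untested, so the team should expand part of its isolate at 21% and compare late-passage barriers.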